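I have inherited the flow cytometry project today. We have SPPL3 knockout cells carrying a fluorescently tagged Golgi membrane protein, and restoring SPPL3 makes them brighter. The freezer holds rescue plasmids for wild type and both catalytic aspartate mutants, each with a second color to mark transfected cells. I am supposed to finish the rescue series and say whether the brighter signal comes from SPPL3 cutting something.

What would dim cells with an aspartate mutant tell me? Only that the residue matters. SPPL3 might use its aspartates to hold and shelter the reporter without cutting it. Both mutants would then fail to rescue, however carefully I matched expression. Above all, I need an inactive enzyme that still has both aspartates, and a binding measurement.

First I will make several PAL-motif substitutions and keep one with normal expression and localization but no detectable cleavage. It will run beside vector, wild type, both aspartate mutants and an active variant altered near an aspartate, my control for local disturbance. I will test every construct on a known substrate.

Next I will take normalized median fluorescence within the same transfection gate and compute R = (mutant − vector)/(wild type − vector). My intervals must come from independent transfections. Merely failing to differ from wild type will not count as full rescue.

Brightness cannot show binding, so I will also pull down the reporter and divide the associated protease by the reporter recovered. For specificity, I need a related protease that I can confirm shares its compartment.

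If any inactive construct gives R near one, cutting is unnecessary. If PAL rescues while the aspartate mutants neither rescue nor bind, I will favor protection at the active site. If none rescues but all bind, I will favor proteolysis. If none binds either, I have no answer. That could happen, since the precedent is a single overexpressed pair with no structure.

I can probe occupancy by asking whether excess reporter blocks substrate cleavage by SPPL3 while sparing its relative. Before saying "stabilized," I need mRNA levels and ideally turnover. Finally, I will examine the native protein in the SPPL3 knockout and native substrates in a partner knockout, because inhibition during overexpression may mean little normally.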